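Dear student,

In certain speech experiments, typing a gain of zero should make every repetition of a vowel sound on target in the speaker's headphones. Yet considerable scatter can persist, probably from processing errors. Unchanged behaviour then seems independent of hearing, although the cue was never fully withdrawn. Any intended removal can mislead like this until its result is measured.

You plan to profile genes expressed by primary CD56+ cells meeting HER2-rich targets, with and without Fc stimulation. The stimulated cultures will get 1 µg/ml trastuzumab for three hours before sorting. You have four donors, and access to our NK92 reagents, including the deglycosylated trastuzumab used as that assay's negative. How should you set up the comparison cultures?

Borrowing that negative would be your way of typing zero, in logic though not in mechanism. Primary cells hear much fainter signals than NK92, so genes induced in both cultures might wrongly be labelled Fc-independent.

For these cells, deglycosylated trastuzumab remains active. Its killing curve moves about 200-fold rightward, yet reaches around 40% of the parent's lysis at your dose. Unlike the speech researcher, you can cut the source away. Use F(ab')2 fragments free of intact antibody, alongside antibody-free cultures. If you still want the deglycosylated form, first titrate its killing beside the parent's in every donor, expecting it to leave the antibody-free baseline near 10 ng/ml.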